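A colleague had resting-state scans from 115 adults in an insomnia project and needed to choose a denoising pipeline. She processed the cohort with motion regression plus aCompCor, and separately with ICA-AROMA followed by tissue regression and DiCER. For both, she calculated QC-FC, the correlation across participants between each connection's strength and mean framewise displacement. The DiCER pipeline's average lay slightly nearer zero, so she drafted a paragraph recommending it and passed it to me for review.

The recommendation is premature because it rests on one ICA run. ICA starts randomly, so a rerun removes different components. These differences do not average out across participants, and DiCER amplifies them by estimating its regressors from whatever remains. At this cohort size, allow for signed mean QC-FC moving by about a tenth on identical data, possibly changing sign. Fixing the seed would only preserve one arbitrary answer.

The essential revision is to repeat everything from the ICA onward about ten times.

1. Freeze the participants, minimal preprocessing, parcellation and DiCER settings.
2. Give each ICA-AROMA run a different recorded seed. Check that the decompositions differ, since caching or a default seed can silently produce copies.
3. For each repetition, estimate fresh tissue signals and DiCER regressors, then filter and calculate connectivity.
4. Calculate QC-FC within each repetition. Take its signed mean and, because opposite signs cancel, its median absolute value. Averaging connectivity over repetitions first would test a different pipeline.
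5. Report both summaries as a mean, minimum and maximum. For K repetitions with standard deviation s, continue until s/√K is small beside the gap between pipelines. Anyone running the pipeline once still faces the whole range.
6. Keep the single aCompCor result, which is deterministic. If it lies inside that range, say that the ranking depends on the run. Assess sampling uncertainty with a paired participant bootstrap of the run-averaged difference.

She should also check each repetition for preserved signal and for the rank correlation between QC-FC and inter-regional distance. One to five DiCER iterations are worth trying, as extra iterations can tighten QC-FC while harming distance dependence, stability and prediction. Any insomnia analysis needs repeating across runs too. Evidence on the size of this variability is limited, so her own range should decide the wording.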